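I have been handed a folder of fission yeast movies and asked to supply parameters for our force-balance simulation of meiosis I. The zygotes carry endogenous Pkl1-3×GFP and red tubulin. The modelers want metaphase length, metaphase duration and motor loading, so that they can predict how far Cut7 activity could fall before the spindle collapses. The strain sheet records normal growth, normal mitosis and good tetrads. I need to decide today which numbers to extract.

The collapse threshold will inherit any error in my baseline, and nothing on that sheet tests the meiotic spindle. Faulty spindles often still yield tetrads. With this fusion I should expect weakened Pkl1 in meiosis I, making metaphase spindles too short and the plateau too long. I could end up calibrating "wild type" on a partial mutant.

First I'll look for protrusions in the anaphase frames, where nearly every zygote is likely to have them. Length traces won't show those.

Then I need matched movies with and without the motor tag, covering rich-medium mitosis, vegetative divisions on the mating pad and meiosis I. That separates medium from division. I'll take stacks every minute for three to four hours and compare duration, length, velocity and defects separately for assembly, metaphase and anaphase.

The modelers will get metaphase length and duration from untagged zygotes. If assembly matches, I'll take loading one minute before the plateau, as integrated GFP over tubulin from background-subtracted sum projections. I'll label it an end-of-assembly value that may differ from native loading.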